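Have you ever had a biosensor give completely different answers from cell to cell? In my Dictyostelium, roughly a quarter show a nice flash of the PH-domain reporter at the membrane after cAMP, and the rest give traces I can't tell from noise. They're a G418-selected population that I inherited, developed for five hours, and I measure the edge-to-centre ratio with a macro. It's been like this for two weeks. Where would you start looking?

I'd start with expression level. G418-selected Dictyostelium populations vary enormously in copy number, so bright cells can bury the membrane flash under spare cytosolic reporter, while very dim ones give only noise. In your existing movies, plot response against prestimulus brightness. If responders occupy one band, sort for it or pick clones. With an inherited population, retransforming a fresh parental stock is often the cleanest fix.

While those movies are open, watch ten supposed nonresponders. If you can see a flash, the macro is probably losing the edge as cells move or cringe. Try measuring the background-subtracted fall in cytosolic intensity, avoiding the nucleus and vacuoles, which is much less sensitive to outlines. Responses from CRAC or Akt PH domains peak at around 5 to 10 seconds, so you need a frame every second or two, including during addition.

If cells of similar brightness really behave differently, uneven development is next. Elongated responders among round nonresponders would fit. Harvest in log phase, below about 4 million per ml, wash well, and shake in development buffer at 20 million per ml at 22°C. After the first hour, pulse with 50 to 100 nM cAMP every six minutes for four hours. Plate a drop to check that they polarise and begin streaming.

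Cells may also be adapted to their own cAMP. Treat with 2 to 5 mM caffeine for 20 to 30 minutes, wash, and plate sparsely. Then stimulate with 1 µM final cAMP in enough volume to mix immediately. Responders clustered near the addition point would implicate delivery.

For the next run, I'd combine pulsing, caffeine and saturating cAMP, which should make most moderately bright cells flash. If it's still a quarter, replace the population, especially if parentals developed alongside stream sooner.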